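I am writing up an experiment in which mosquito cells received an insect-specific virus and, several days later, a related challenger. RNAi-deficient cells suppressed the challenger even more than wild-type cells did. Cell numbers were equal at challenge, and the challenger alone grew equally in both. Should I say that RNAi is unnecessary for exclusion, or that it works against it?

Neither claim is supported yet. An ordinarily harmless virus can devastate cells lacking RNAi, and dying cells make little challenger, which could disguise the loss of real exclusion. Your controls cannot reveal injury that the first virus causes after counting. Run both lines with that virus alone until your harvest day, examine them microscopically, and express each MTT signal as a percentage of its own mock. Interpret the genetic comparison only if health is comparable. Otherwise, report probable cytopathic effects and leave the contribution of RNAi open.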